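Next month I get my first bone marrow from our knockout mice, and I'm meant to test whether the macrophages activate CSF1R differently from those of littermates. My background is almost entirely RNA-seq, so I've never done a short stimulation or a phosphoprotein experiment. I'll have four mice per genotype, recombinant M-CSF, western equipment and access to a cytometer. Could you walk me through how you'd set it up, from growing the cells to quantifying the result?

I'd run a western time course, processing knockout and littermate pairs together. Grow marrow for seven days in DMEM with 10% serum and 25 ng/mL M-CSF, feeding on day four. Replate a million cells per six-well well, then withdraw M-CSF overnight, since it downregulates CSF1R. Check F4/80, CD11b and surface CSF1R (CD115) by cytometry in parallel unstimulated wells. M-CSF reaches only surface receptor, which can differ even when totals match.

Stimulate with 50 ng/mL M-CSF at 37°C for 0, 2, 5, 15 and 30 minutes. Immediately rinse with ice-cold PBS and lyse in 100 µL RIPA with protease and phosphatase inhibitors. Load 15 µg, block in BSA, and probe CSF1R pY723, phospho-ERK, phospho-AKT and their totals.

Quantify unsaturated phospho/total ratios, keeping pairs on one gel, and fit genotype by time with mouse as a random effect. Also report median CD115 fluorescence and a rough index of activation per surface receptor: phospho/total × total CSF1R / surface CD115, each relative to the littermate. Practise on wild-type cells first, and freeze spare marrow.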